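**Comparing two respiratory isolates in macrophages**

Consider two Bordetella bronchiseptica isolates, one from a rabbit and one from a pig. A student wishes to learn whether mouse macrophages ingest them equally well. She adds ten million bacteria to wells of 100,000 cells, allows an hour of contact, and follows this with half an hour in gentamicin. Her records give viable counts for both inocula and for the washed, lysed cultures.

Begin by establishing, for each isolate, a gentamicin concentration that leaves no detectable survivors. Hold the full inoculum in macrophage-free medium at 0.25, 0.5, 1 and 2 mg/mL for 30 minutes at 37 °C. Wash, plate the whole volume, and select the lowest concentration that reproducibly prevents all colonies. About 1 mg/mL may be necessary, ten times the conventional enteric dose, although this guide derives from only one strain background.

Such rigor is needed because the macrophages may yield just 1,000 bacteria, or 0.01% of input. A treatment that is 99.9% effective spares ten times that number, and adherent survivors pass for ingested ones.

Let cytotoxic isolates reach the cells without centrifugation. Forced contact accelerates necrosis, exposing internal bacteria to the drug. Measure lactate dehydrogenase after treatment, and scale back the infection if release exceeds uninfected controls.

Then wash, lyse with 0.5% Triton X-100, plate, and express recovery as 100 × recovered count / input count. Since concentrated gentamicin might reach ingested bacteria, corroborate any difference by microscopy that distinguishes them from surface bacteria.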